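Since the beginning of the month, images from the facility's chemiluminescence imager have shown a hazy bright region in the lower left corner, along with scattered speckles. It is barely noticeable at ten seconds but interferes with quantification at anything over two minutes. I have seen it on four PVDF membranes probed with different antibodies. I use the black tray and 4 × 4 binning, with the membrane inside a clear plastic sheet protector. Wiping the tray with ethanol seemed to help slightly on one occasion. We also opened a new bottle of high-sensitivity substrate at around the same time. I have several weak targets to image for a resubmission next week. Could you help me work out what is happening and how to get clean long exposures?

My best bet is substrate and HRP residue on the tray, given the recurring position and the improvement after wiping. High-sensitivity substrate would make any residue more obvious. A light leak or camera problem is also possible.

To separate them, take five-minute exposures at your usual binning, first with the tray removed if the instrument allows, then adding the tray, a fresh sheet protector, and finally unused membrane with substrate. The step where the haze appears locates the source.

- If it arrives with the tray, wash with mild detergent, rinse well with deionized water, then finish with 70% ethanol and lint-free wipes. Ethanol alone removes dried salts and protein poorly. A patch that moves when you rotate the tray confirms the source.
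- If the empty cabinet shows it, check for spills, then repeat with the room lights off. Improvement suggests a leaking door seal, which blackout cloth over the door will cover until it is repaired.
- If it persists in a clean cabinet and dark room, suspect camera cooling or outdated dark calibration, especially if the speckles occupy the same pixels each time. Either can produce both corner glow and hot pixels. Send the facility your blanks and ask them to check sensor temperature and redo the calibration.
- If it arrives with the protector or substrate, try different plastic or another bottle. The substrate alone is unlikely to favour one corner. Speckles found only on real blots call for filtering the blocker and spinning down the secondary.

For next week, let the camera cool fully, use a fresh protector per blot, drain excess substrate and position the membrane away from that corner. Run a blank at your longest exposure before adding substrate to anything precious.

Book another imager or find film now as a backup, since a camera repair could outlast your deadline and subtracting uneven haze is unreliable for weak bands.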